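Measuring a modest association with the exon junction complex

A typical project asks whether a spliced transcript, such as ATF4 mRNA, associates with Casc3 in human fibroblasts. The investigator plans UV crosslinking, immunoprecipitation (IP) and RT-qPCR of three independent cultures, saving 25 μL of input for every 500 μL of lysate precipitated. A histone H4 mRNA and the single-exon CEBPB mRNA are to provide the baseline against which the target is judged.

RNA reaches an eluate both by accompanying the precipitated protein and by sticking to beads or antibody. A baseline should represent only the second route. Yet histone and non-histone intronless RNAs, as groups, crosslink to human Casc3 and eIF4A3 above control levels, probably through low-level occupancy. Their signal is weaker than that of spliced RNAs, but a reference enriched k-fold still reduces apparent target enrichment about k-fold.

Outcomes vary with the laboratory, and some intronless transcripts score as negative by endpoint PCR or sequencing. Each reference therefore needs its own test. Process another 500 μL of each lysate with an equal amount of irrelevant antibody, and assay all three RNAs. With efficient amplification and these volumes,

percent input = 100 × 0.05 × 2^(Cq_input − Cq_IP).

Report this for both antibodies, and divide the Casc3 value by the control value to obtain enrichment. Accept H4 or CEBPB as a baseline only where that quotient is close to one. Where both are enriched, try ATF4's own control recovery first.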